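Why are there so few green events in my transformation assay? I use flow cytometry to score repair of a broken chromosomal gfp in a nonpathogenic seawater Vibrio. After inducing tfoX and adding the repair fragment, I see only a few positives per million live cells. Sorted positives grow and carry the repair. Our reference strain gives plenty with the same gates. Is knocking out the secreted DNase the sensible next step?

Try adding qstR first. DNA uptake depends on this regulator as well as TfoX, whether you count colonies or fluorescent cells, and sparing the donor helps little if cells cannot import it. Put both genes under one inducible promoter. Compare that construct with tfoX alone and empty vector, holding donor and recovery time constant. Plot replicate fractions of live cells that are green on a log axis, alongside no-DNA controls. A big jump suggests QstR was limiting, while your reference should shift little. Rescue is not widely established, so let this comparison decide.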